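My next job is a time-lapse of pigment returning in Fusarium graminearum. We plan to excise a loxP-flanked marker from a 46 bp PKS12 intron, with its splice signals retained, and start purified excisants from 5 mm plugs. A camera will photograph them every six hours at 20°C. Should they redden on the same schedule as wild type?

I'm being asked to time a gene that will still contain an insertion, in a segment with hardly any slack. Crowding such a segment can lower output, probably through less efficient processing, so product takes longer to become visible.

Here loxP nearly doubles the intron. I expect later, fainter reddening, which we could misread as a lasting effect of having been switched off.

Intact splice signals won't guarantee recovery in an intron this short. A scar just upstream of the start codon can give almost normal colour, and the cassette turns PKS12 off from there too. I'll therefore ask to insert it about 7 bp upstream, removing no bases and adding no start codon. Since not every lab sees the same thing, my first film will compare several genotyped excisants with the wild type and disrupted parent, from equal plugs, for onset and final shade.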